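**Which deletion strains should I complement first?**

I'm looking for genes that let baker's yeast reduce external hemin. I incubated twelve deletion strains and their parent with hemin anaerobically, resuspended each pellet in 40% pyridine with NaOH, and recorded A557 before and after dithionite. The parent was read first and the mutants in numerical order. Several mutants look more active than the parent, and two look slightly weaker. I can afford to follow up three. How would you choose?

**Accepted answer**

Remeasure before choosing. Yeast exposed to 40% pyridine give a ferrous signal that keeps growing, probably because cell contents escape. Your ranking could reflect reading order or fragility, and a real defect could be hidden. There is no established way to correct those numbers.

Repeat anaerobically with deoxygenated solutions and no ferricyanide. **Give each pellet just 1–2 minutes in 600 µL of 10% pyridine, 0.2 M NaOH, and spin the cells out immediately.** Transfer 500 µL of supernatant into 125 µL PBS plus 375 µL of 40% pyridine, 0.2 M NaOH. You now have 20% pyridine with no cells present.

Seal 900 µL in a cuvette and confirm that four scans within 15 minutes agree. Then add 10 µL of 0.5 M dithionite in 0.5 M NaOH. Percent reduced is 100 times the baseline-corrected A557 before dithionite divided by that afterward.

Collect points over several hours, since a single endpoint includes whatever appeared reduced at the start. Complement the strains whose slopes fall reproducibly furthest below the parent's.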